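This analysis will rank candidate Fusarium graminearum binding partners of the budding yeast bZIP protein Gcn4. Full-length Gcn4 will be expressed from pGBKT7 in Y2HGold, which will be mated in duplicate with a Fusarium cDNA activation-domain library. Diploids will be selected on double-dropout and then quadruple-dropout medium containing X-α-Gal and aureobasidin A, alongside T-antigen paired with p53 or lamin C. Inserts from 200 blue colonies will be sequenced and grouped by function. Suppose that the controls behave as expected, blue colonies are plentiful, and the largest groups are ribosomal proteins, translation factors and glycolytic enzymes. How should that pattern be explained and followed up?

Consider the bait cell before it meets any library partner. It makes full-length Gcn4 joined to the Gal4 DNA-binding domain, which carries the fusion to the reporter promoters. Gcn4 has its own strong acidic activation domain and is working in its native host, so it recruits Mediator and other coactivators immediately. The reporters are already on before mating.

After mating, any library plasmid supplies the leucine marker. The diploid then makes histidine and adenine, resists aureobasidin A and turns blue, whatever its insert encodes. The stringent medium offers little protection because all four reporters respond to the same activator. The p53 and lamin controls behave properly because neither contains Gcn4.

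The functional pattern might seem meaningful, since Gcn4 is tied to translation and metabolism. However, those links mostly involve its own translational control and the genes it regulates, and do not imply binding. Ribosomal proteins, translation factors and glycolytic enzymes are among the most abundant cDNAs, so they are just what 200 random clones would yield.

The likeliest explanation is bait autoactivation, with the ranking reflecting library abundance, and the list should not be treated as binding partners. Testing the bait with empty pGADT7 should give blue growth on the selective medium, and unselected library clones should show similar categories. The screen should be repeated with a bait lacking the activation region, such as the C-terminal bZIP domain of roughly 60 residues, after confirming that it is expressed and leaves the reporters silent. New hits then need retesting against empty and unrelated baits, followed by an independent binding assay.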